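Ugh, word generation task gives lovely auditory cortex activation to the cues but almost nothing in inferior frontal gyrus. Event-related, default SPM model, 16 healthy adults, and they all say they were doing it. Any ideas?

My best bet is that the model captures the cue but misses the generation, which starts later and lasts several seconds. In order, I'd check these:

1. Zero-duration events may be too brief. Plot the time course in left BA 44/45 using an FIR model. If it's late or broad, refit with 2 to 4 s epochs or measured response times.
2. The baseline may be active, because people keep generating words between closely spaced cues. Suspect this if the time course is flat. Contrast against a control condition if you have one, or rerun with 20 to 30 s blocks against word repetition.
3. Peaks may vary between people. If individual maps show activation, use subject-specific ROIs defined on independent runs.

If responses were silent, a short spoken version would confirm performance.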